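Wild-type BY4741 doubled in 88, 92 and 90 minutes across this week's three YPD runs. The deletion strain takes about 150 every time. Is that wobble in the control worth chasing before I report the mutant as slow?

No, that wobble isn't worth chasing. Doubling times of 88, 92 and 90 minutes are just what you'd expect for BY4741 in YPD at 30 °C, and a standard deviation of 2 minutes is very good reproducibility. Your mutant is about 60 minutes slower every time, far beyond that variation.

Report the wild type as 90 ± 2 minutes (mean ± SD, three runs), give the equivalent figures for the mutant, and say that it takes about 1.7 times as long to double. Show the individual values and state the temperature and the OD range you fitted.

If you're attributing the slow growth to the deleted gene, the usual supporting evidence is rescue with a plasmid copy or the same phenotype in an independent deletion, since deletion strains can carry secondary mutations. The growth measurement itself is ready to write up.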